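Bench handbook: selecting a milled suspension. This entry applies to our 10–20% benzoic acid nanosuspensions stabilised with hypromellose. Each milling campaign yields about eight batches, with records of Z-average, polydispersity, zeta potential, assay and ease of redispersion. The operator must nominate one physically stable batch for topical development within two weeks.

1. Examine each fresh batch, redispersed and undiluted, by optical microscopy at 200× and 500×. Sparse needles can escape light scattering, and the other routine tests do not measure crystal growth.
2. Photograph a fixed number of fields, keeping the slide wet. This makes batches comparable and avoids crystals formed by drying.
3. Record needles longer than 2 µm as an initial failure. Exclude those batches from the storage analysis, because they failed before storage began.
4. Hold the others sealed for ten days at room temperature and 40 °C. Warmth hastens the dissolution of fine particles that feeds large crystals, so watch the finest batches closely.
5. Repeat the microscopy and size measurement. For light scattering, dilute with drug-saturated solution filtered at 0.1 µm so that particles do not dissolve.
6. Reject every batch containing needles, however steady its Z-average. If none survives, try gentler milling and more hypromellose.
7. Confirm your nominee on independent preparations and in the final vehicle, since ten days establishes neither shelf life nor stability in a gel.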